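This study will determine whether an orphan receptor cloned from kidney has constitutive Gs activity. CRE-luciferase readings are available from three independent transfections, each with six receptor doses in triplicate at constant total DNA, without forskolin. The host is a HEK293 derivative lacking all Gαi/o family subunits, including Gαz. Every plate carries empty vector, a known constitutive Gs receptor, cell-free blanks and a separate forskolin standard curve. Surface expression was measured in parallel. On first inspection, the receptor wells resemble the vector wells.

A CRE reporter reflects the net effect of Gs stimulation and Gi inhibition on adenylyl cyclase. When a receptor can engage both, the two may cancel, and interpreting a flat titration requires several forskolin backgrounds and removal of each pathway. These host cells have no Gi/o subunits or Gz, so that opposing arm is absent. The readings were also taken at low background, where Gs is easiest to see. The ordinary comparison with empty vector will therefore answer the question, and no further conditions are needed.

1. We will subtract the mean cell-free blank from every well on its plate and average the technical triplicates.
2. We will accept a plate if the known Gs receptor clearly raises luminescence and the standard curve shows that vector wells lie well below the reporter's ceiling.
3. We will verify that the orphan receptor reaches the surface and that its expression increases with DNA dose. Without surface expression, a negative result will be considered uninformative.
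4. For each dose, we will calculate fold response as mean receptor luminescence divided by mean empty-vector luminescence from the same plate.
5. We will treat each independent transfection as one replicate, average the log fold responses, and plot the back-transformed means with 95% confidence intervals. We will estimate the trend with dose, including transfection as a blocking factor.
6. We will interpret a reproducible, dose-dependent increase as evidence consistent with constitutive Gs activity, to be confirmed by Gs dissociation BRET.
7. If responses remain near one and the controls pass, we will report no detectable constitutive Gs activity over the expression range tested. The upper confidence limits will show how large an effect could have been missed.

The conclusion will apply to Gs in this expression system. It will not extend to Gi, other G proteins, ligand-evoked signaling or native kidney tissue.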